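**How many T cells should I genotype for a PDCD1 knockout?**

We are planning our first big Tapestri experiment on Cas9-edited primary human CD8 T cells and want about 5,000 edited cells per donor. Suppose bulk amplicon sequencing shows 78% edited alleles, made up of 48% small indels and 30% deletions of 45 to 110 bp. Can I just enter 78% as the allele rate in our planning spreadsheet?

**Best answer:** Enter 48% for now. That is uncalibrated and may oversize the run, since it assumes none of your long deletions get called.

Using 78% risks leaving you short. At a PDCD1 site with many long deletions in primary human T cells, Tapestri's edited-allele rate falls as much as roughly 25 percentage points below bulk, and deletions past about 40 bp are underrepresented.

Before committing, split one edited pool between the assays and compare indel-length histograms, each scaled to all alleles. If Tapestri trails only in long deletions, by more than replicates vary, put its pilot rate in your spreadsheet.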